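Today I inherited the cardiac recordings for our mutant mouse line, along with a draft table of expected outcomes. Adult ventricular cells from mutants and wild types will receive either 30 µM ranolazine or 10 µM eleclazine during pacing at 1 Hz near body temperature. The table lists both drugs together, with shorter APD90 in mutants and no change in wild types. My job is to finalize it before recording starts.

These drugs need separate rows. Both inhibit late sodium current, yet under ranolazine I will write "longer." Having almost no IKr does not protect mouse cells from whatever else it acts on. Under the more selective eleclazine, I will write "shorter" for both genotypes, because even normal late current seems to delay repolarization.

Eleclazine therefore becomes our main test, with each cell compared against its own baseline and vehicle controls run alongside. Since support for these predictions is modest, I will leave the magnitudes blank until we have pilot data.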